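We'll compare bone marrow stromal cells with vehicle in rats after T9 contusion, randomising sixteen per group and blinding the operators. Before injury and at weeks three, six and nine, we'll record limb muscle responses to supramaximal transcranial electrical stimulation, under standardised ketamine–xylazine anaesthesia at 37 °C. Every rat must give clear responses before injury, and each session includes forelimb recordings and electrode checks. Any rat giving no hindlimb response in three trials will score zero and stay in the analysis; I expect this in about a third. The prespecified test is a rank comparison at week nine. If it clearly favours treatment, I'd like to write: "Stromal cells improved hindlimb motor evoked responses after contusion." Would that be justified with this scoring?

The main thing to establish is what a zero means, since about a third of your rats may receive one. It could reflect a failed recording, but clear responses before injury exclude animals that were never recordable, and your forelimb recordings and electrode checks test stimulation and recording at each session. Anaesthesia and cooling can suppress these responses, but both are standardised, and supramaximal stimulation guards against small threshold differences. A silent hindlimb under those conditions is a real finding of no detectable response.

That finding need not mean that no axons survive, but your sentence makes no such claim. Keeping these animals also preserves the randomised comparison. If treatment turned absent responses into small ones, dropping the zeros could hide the benefit or even make the treated group look worse.

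Could the zeros distort the test? A rank comparison only needs them to sit below the measurable responses, which is where they belong. Ten or eleven tied values among thirty-two cost some power, but the usual handling of ties accommodates them, and they do not create an advantage for either group. Prespecifying week nine also removes the concern about choosing the best of three time points.

Unequal injury severity is another possibility, but randomisation makes that a matter of chance, which the test accounts for, and blinding protects the judgement of borderline traces.

Finally, larger responses could come from spared descending fibres, greater spinal excitability or better preserved muscle, and transcranial stimulation does not isolate the corticospinal tract. That would matter if you claimed regeneration or improved walking. Your sentence names only the evoked response, and it holds by any of those routes.

So yes, if the week-nine comparison clearly favours treatment, "Stromal cells improved hindlimb motor evoked responses after contusion" would be justified. Go ahead with the scoring and analysis as planned.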